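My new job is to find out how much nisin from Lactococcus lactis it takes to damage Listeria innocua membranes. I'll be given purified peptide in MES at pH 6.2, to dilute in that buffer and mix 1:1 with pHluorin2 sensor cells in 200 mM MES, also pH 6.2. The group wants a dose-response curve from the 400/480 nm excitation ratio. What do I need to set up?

Would anything here spoil the ratio? Acidic, lactate-rich culture supernatant can, by dimming pHluorin2 and removing its excitation peaks. But my nisin is purified and already at the assay pH, so it brings no acid load. There is nothing to neutralize, and two wavelengths will do.

I'll prepare twofold dilutions, include buffer-only and permeabilized controls, and incubate for 30 minutes. Then I'll read 520 nm emission with 400 and 480 nm excitation, plot the plain ratio against concentration, and take its fall as membrane damage.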